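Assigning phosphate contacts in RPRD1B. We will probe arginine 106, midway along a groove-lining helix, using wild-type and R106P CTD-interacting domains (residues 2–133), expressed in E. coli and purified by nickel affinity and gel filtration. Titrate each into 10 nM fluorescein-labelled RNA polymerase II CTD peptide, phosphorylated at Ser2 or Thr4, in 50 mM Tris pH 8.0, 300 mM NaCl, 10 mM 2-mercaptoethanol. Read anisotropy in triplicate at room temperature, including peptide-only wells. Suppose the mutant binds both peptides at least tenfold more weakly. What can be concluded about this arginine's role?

Attributing weaker binding to the arginine requires that wild type and mutant differ essentially only in that side chain. R106P also changes the backbone. Proline lacks the amide hydrogen needed for helical hydrogen bonding, and its ring clashes with the preceding turn. Midway along a helix it typically costs roughly 3 kcal/mol and causes a kink or local unfolding. A tenfold affinity loss corresponds to only about 1.4 kcal/mol at room temperature. Because this helix lines the binding groove, its distortion could readily account for the whole effect by displacing neighbouring peptide contacts, even if the arginine never touched phosphate.

Identical purification does not cancel this difference. Gel filtration can remove aggregates, but a domain with a bent helix may elute normally, and equal protein concentrations need not contain equal amounts of binding-competent protein. Even a near-normal circular dichroism spectrum would not exclude local distortion. Peptide-only wells establish the free anisotropy and say nothing about the groove.

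The two peptides also provide no internal control for phosphate recognition. Both are phosphorylated and use the same groove, so weaker binding to both is expected either from losing a shared phosphate contact or from damaging the site generally.

The result would show only that R106P impairs binding to both phosphopeptides, with structural disruption likely to contribute. Arginine 106 may well contact phosphate, but this mutant cannot establish that. The better experiment uses helix-compatible R106A, optionally with R106Q or R106M, checks folding by circular dichroism and thermal melting, and includes the matching unphosphorylated peptide. A folded mutant that loses its preference for the phosphorylated peptides while largely retaining unphosphorylated binding would support a role in phosphate recognition, and a peptide-bound structure would establish whether the contact is direct.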